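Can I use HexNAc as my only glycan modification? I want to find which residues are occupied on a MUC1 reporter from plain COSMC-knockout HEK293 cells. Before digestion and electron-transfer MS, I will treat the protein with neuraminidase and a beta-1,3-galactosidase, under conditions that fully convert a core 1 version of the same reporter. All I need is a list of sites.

Yes, search with HexNAc (203.0794 Da) variable on serine and threonine. Omitting core 1 can mislead when glycans reach the instrument untrimmed. MUC1 from COSMC-knockout HEK293 cells with added core 3 synthesis gives minor glycopeptides assigned as core 1, though labs' results differ, so untrimmed material deserves a check for Hex1HexNAc1. Your enzyme treatment, however, turns any core 1 into Tn on the same residue, and no occupied site is lost. Run the search as planned and report the localized positions as O-glycosylation sites.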